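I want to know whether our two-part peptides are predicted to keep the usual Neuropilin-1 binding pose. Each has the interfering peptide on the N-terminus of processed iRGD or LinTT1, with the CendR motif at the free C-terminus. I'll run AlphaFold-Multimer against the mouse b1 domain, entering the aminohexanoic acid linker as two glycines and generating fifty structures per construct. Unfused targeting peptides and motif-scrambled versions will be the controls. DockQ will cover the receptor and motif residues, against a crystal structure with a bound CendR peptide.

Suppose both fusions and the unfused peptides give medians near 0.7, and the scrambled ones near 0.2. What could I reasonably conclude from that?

Let's imagine that we get these scores and the fusions later turn out to bind poorly, then work backwards to what the controls missed.

The last step is DockQ, which sees only the receptor and motif. The cargo could sit implausibly while the motif scores well. For that to overturn the pose, though, the cargo would have to obstruct the pocket or force the motif out of it. We have attached it at the end leading away from the pocket and left the crucial C-terminus free, so this seems unlikely. Looking at the full models for clashes would readily reveal it.

One step earlier, we replaced aminohexanoic acid with two glycines, a change neither control tests. We have six backbone atoms in place of seven, plus an extra amide, but both linkers are flexible and of similar reach. The substitution would matter if the linker made essential contacts or were stretched taut, and neither is likely outside the terminal binding motif.

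At the start, we have the predictor itself. AlphaFold has probably learned the familiar arrangement of a C-terminal basic residue in this pocket, and may reproduce it even if the real cargo sometimes masks the motif. Scrambling would still lower the score, so our controls would look fine. This is the most plausible route to disappointment at the bench, although it mainly concerns how often or how tightly the peptide binds. We asked about the predicted bound pose, and fifty structures measure the model's consistency without estimating affinity.

We can reasonably conclude that both fusions are predicted to retain the usual CendR pose on mouse b1, about as well as the unfused peptides. A median of 0.7 indicates good agreement with the reference, and 0.2 for the scrambles shows that the score depends on the motif. Equal affinity, uptake and cargo activity would each need an experiment.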